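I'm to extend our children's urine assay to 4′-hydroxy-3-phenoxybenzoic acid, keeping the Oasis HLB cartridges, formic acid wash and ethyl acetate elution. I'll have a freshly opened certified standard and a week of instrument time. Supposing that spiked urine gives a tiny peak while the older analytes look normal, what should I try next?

A degraded stock is everyone's first guess, but mine will be fresh and certified.

However, I only measure what preparation preserves, and preparation doesn't sample evenly. Retinal dissection preferentially loses the sparse margin, so flawless counting still misdescribes the eye. My lost margin could be one chemical class, perhaps stuck on the cartridge, and I'd wrongly blame detector sensitivity.

This HLB procedure can lose roughly 90% of this phenolic acid while sparing most analytes. Spiking higher would do nothing for the children's samples. I'll analyze the load effluent and wash for poor retention, and a second, methanol elution for incomplete release. I'll also compare Bond Elut Plexa, using triplicate spikes before and after extraction. It should recover nearly everything of this metabolite, but polar neutrals can suffer, so I'll check the entire panel before choosing the sorbent and then the spike levels.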